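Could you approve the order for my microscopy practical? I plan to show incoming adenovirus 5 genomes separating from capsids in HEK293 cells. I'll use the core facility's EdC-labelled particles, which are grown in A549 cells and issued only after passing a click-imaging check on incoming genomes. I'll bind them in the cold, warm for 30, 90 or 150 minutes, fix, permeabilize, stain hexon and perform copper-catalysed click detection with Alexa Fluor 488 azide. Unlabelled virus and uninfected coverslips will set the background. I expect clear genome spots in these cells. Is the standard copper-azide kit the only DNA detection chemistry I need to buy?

For students to see a spot, the genome must contain the alkyne, enter the cell and become accessible to the azide. My first concern would be incorporation, because EdC labelling depends on nucleoside metabolism, which varies between cell lines. But that step happens in A549 cells, and the facility checks the resulting particles by imaging incoming genomes. Your HEK293 cells only receive DNA that is already covalently labelled, so their handling of EdC doesn't matter.

Could entry differ enough to spoil things? HEK293 cells carry the adenovirus receptor CAR and are readily infected by type 5. They also supply E1, but 150 minutes is well before viral DNA replication, so the label won't be diluted. Their integrated adenoviral sequences contain no alkyne and won't give a click signal.

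Next is access. DNA inside intact capsids is largely hidden from click detection and becomes visible as the particles uncoat. That would matter for counting every bound genome, but it suits your demonstration. I'd expect fewer spots at 30 minutes, often associated with hexon, and more separated or nuclear spots later. Exposed DNA needs no denaturation for the small azide to reach it.

That leaves the detection itself. Copper can damage fluorescent proteins and interfere with phalloidin staining, but you are using neither, and ordinary antibody staining with organic dyes is generally compatible. Single genomes are small targets, yet the facility's check shows that these carry enough label to image, and your unlabelled virus and uninfected coverslips will reveal background in your own cells. Copper-free reagents would add nothing, since the terminal alkyne of EdC needs the catalyst to react usefully with an azide.

Yes, go ahead with the order. I'm confident that the standard copper kit with Alexa Fluor 488 azide is the only DNA detection chemistry you need, and clear genome spots are a reasonable expectation.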